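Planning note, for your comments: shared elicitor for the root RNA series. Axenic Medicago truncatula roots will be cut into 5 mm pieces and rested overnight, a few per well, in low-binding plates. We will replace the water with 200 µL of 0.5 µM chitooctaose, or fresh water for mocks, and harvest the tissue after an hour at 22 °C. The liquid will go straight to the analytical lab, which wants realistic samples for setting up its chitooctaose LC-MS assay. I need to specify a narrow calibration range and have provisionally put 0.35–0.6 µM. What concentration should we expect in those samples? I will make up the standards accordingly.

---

Each well receives 200 µL at 0.5 µM, which is only 100 pmol, or about 160 ng, of chitooctaose. The provisional range assumes that at least 70% survives an hour with living roots.

Dilution should be small, since a few root pieces carry only several microliters of water. Low-binding plastic should take up little of this hydrophilic sugar, and receptors on a few milligrams of tissue probably amount to femtomoles. Axenic culture excludes microbial consumption.

It does not exclude the plant's own enzymes. Legume roots have extracellular chitinases, cutting can induce more, and the overnight rest gives them time to accumulate. Replacing the water removes enzyme already released, but leaves what is held in the cell walls and allows secretion to continue. Chitooctaose is a good soluble substrate, and a single cut removes it from the LC-MS channel.

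As a rough illustration, 1 nM chitinase is only about 6 ng per well, against tens of micrograms of root protein. At an assumed efficiency of 100,000 to a million per molar per second, that would give a half-life between two hours and twelve minutes. Ten times more enzyme, still a plausible amount, would leave a few percent or less. Diffusion to the tissue will slow the loss, but released enzyme will keep working on the way to the analytical lab. The roots could still respond strongly, because perception begins within minutes.

The samples should therefore be expected to fall well below 0.35 µM, plausibly to tens of nanomolar or below detection, with shorter oligomers appearing. Substantial loss is likely, although its extent cannot be predicted closely enough for a narrow range. Make standards from about 1 nM, or the lowest measurable level, to 0.6 µM, with a blank. Quench the liquid at collection, for example with acetonitrile and brief heating, and include a root-free elicitor well treated identically to establish recovery. Narrow the range only after those first measurements.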